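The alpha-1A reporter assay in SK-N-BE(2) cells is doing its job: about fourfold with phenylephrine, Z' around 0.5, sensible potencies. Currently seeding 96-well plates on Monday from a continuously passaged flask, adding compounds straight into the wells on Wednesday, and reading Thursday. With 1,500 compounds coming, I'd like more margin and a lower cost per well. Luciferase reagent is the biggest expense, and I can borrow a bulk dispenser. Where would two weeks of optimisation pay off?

Spend most of it moving to 384-well plates, which should cut reagent use about fourfold. In week one, use the dispenser to test 4,000 to 12,000 cells in 25 µL, with full, half and quarter reagent volumes. Compare six-hour stimulation with overnight too.

For margin, try switching to low or dialysed serum on Tuesday, with a medium change before dosing. These cells can make catecholamines, so two-day-old medium may raise your baseline. If 100 nM prazosin lowers the unstimulated signal, there is receptor-driven background to recover.

In week two, freeze one assay-ready batch to remove passage drift, and run control plates from it on three days, aiming for Z' above 0.6 with unchanged potencies. If 384 wells prove noisy, half-area 96-well plates still halve the reagent bill.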